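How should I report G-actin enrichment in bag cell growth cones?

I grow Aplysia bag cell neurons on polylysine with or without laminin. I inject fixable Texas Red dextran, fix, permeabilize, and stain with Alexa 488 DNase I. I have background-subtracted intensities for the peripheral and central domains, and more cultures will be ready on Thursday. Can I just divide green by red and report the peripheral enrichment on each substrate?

Best answer: Use Thursday's cultures to find out how much of the green signal cannot be washed out. Besides monomer, DNase I recognizes pointed ends and mitochondria, and your red channel corrects for neither. Mitochondria actually raise green while displacing red. Since they crowd the center, your calculation probably makes peripheral enrichment look too small.

For each substrate, split sister dishes into two sets of roughly twelve cones. Process one set as before, with dextran, formaldehyde, and then permeabilization.

The other set gets detergent while alive. Make 100 mM PIPES at pH 6.9 containing 5 mM MgCl2, 5 mM EGTA, 4% PEG 35,000, 10 µM taxol, 10 µM phalloidin, and 1% Triton X-100. Bring it to about 1000 mOsm with salts and sucrose. Apply it for 3–5 minutes, wash once, and fix. Stain everything with 5 µg/mL DNase I, keep the microscope settings constant, and subtract background.

Then calculate these for each substrate:

- R is green/red for each domain of a fixed-first cone, omitting pixels with almost no red.
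- E is that cone's peripheral R divided by its central R.
- f is a domain's mean green in extracted cones divided by its mean green in fixed-first cones. Don't use red, which is lost on extraction.

Publish E and both f values, replicated across cultures. A higher central f suggests E is conservative, whereas a higher peripheral f means you may be seeing filament ends. The central bias has only slim support, so check it on both substrates.

You can also show R × (1 − f), with intervals from bootstrapping both sets. Keep the uncorrected numbers, because this adjustment is unvalidated and presumes that extraction removes every monomer and spares other sites.

Finally, image dextran in one fixed cell before and after permeabilization. An even loss of around a sixth is harmless, but uneven loss distorts E.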